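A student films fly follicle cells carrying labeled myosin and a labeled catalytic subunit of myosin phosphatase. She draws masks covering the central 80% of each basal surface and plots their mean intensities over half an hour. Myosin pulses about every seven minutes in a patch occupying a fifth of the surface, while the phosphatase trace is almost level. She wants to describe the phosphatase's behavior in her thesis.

**What would a quick reading get wrong?**

It would call the phosphatase steady, although protein moving toward myosin produces gains and losses that nearly cancel inside her mask.

**How much signal survives?**

Assuming even depletion, patch fraction p and mask fraction f retain p(1 − f)/[f(1 − p)] of the amplitude, here about 6%.

**What should she measure instead?**

She should fix a small square inside the brightest medial patch of time-averaged myosin and compare its phosphatase trace with the whole-cell mean. Oscillation in the square alone suggests redistribution.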